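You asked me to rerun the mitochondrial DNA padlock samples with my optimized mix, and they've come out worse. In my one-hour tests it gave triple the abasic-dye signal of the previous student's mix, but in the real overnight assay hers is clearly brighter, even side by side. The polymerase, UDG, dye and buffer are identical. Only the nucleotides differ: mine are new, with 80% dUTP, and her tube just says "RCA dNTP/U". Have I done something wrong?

No, a one-hour test just favours a different mix. My best bet is that hers contains far less dUTP. Your 80% creates abasic sites quickly, but overnight a fraction near 1% can end up brighter. The reason isn't settled, but crowded dyes can quench each other, and heavy substitution may use up the dye or reduce synthesis. She may also have used more total nucleotide, so yours runs out sooner.

I'd run one overnight time course on a control circle, including her mix and no-template controls:

- Try 0, 0.5, 1, 2, 10 and 80% dUTP, keeping dUTP plus dTTP constant. Subtract the 0% signal and choose by the overnight endpoint, since the curves may cross. If 0.5% wins, go lower.
- Try yours at double the total concentration, keeping magnesium in excess. A higher plateau points to depletion.

Meanwhile, ask her for the recipe or check her notebook. If the samples are urgent, use her mix, saving some for this comparison.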